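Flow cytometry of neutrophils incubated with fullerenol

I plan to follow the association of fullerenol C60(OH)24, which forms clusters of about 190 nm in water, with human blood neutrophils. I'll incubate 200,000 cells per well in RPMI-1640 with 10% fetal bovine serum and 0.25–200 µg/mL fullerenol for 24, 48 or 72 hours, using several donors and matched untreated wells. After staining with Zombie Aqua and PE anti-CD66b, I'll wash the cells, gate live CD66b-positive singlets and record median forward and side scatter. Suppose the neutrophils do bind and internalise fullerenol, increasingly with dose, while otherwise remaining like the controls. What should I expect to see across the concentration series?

Side scatter responds to refractive-index contrast inside the cell, so the question is how much fullerenol adds to what is already there. Gold and titanium dioxide register well because they scatter very strongly. Fullerenol clusters are hydrated, carbon-based assemblies with far less contrast, and their 190 nm size in water may not persist in serum. Neutrophils already contain thousands of granules of broadly similar size. You would probably need hundreds of compact clusters per cell, as a rough estimate, to shift the median clearly. That is conceivable at the top dose, but unlikely across most of the series.

Ageing could also imitate a response. Many neutrophils will be apoptotic by 24 hours and most by 48–72, and shrunken, early apoptotic cells still exclude Zombie Aqua. Matched controls cover this if survival is unchanged, as you suppose, but late samples will be sparse.

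I would expect forward and side scatter to stay close to control values across the series, with at most a small shift at the highest doses. You would see much the same with no uptake, so a flat result cannot exclude it. Try fullerenol's own fluorescence in unstained cells, with particle-only controls, or use labelled material. Include a 2–4 hour point and confirm internalisation by confocal imaging.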